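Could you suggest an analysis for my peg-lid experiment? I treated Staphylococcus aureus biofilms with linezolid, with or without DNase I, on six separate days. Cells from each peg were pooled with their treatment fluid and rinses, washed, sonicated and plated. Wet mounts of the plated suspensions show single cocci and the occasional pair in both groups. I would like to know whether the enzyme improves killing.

A clump of living cells makes one colony, just as a lone cell does. DNase can therefore hide extra killing when it splits clusters that remain intact in the antibiotic-only samples. Your wet mounts show that both groups reached the agar equally well dispersed, so the usual comparison is sound.

For each day, subtract the log10 count for linezolid alone from that for the combination. Report the mean difference with its paired 95% confidence interval. An interval wholly below zero supports improved killing, while one spanning zero means that none was detected.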